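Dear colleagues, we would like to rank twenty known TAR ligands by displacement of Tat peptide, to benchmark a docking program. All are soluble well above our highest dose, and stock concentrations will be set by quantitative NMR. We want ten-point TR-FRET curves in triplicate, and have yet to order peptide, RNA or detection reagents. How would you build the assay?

Thank you for the request. Uncertain dosing is the first concern in most rankings, but your solubility margin and NMR take care of it. Our attention goes to the handles that both partners must wear, since an addition near a working surface can alter function while everything looks healthy. The human TRPM2 ion channel, for instance, reaches the membrane normally with a triple HA tag yet barely responds to peroxide, probably because its gating domain is disturbed.

In your assay, the healthy appearance would be a strong signal. Biotin-streptavidin on either Tat or TAR supplies one that is largely nonspecific. Your curves would flatten, and the docking program might take the blame.

We would therefore let mutants and competitors decide the format, even at a cost in brightness. Please order N-terminally FLAG-tagged peptide, europium anti-FLAG and the 31-nucleotide 5′-Cy5 hairpin, plus bulge-deleted RNA, arginine-substituted peptide and unlabelled versions of all four partners. We will start at 50 nM partners and 2.5 nM antibody, and run your ligands once labelled mutants lose signal and only wild-type competitors displace it.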